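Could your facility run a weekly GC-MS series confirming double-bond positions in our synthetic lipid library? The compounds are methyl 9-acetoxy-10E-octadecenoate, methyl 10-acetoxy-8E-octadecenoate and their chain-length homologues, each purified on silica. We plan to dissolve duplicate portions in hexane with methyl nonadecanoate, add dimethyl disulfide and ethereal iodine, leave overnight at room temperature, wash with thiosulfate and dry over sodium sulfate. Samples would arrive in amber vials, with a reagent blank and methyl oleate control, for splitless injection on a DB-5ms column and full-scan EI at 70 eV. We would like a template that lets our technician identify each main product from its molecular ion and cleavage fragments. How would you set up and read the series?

The usual dimethyl disulfide template comes from isolated alkenes, which add two methylthio groups and then cleave between them. Methyl oleate should accordingly give a molecular ion at m/z 390 and fragments at 173 and 217. Simple addition to your C18 acetates would give a mass of 448, which should elute from a DB-5ms. E alkenes react more slowly, but that alone would only lower the yield.

The larger risk is that your acetoxy groups are allylic. The acetate carbonyl can attack the neighbouring episulfonium intermediate and migrate, while iodine may promote acetate loss, allylic transposition and substitution by methylthio. The main product could therefore carry sulfur at carbons that no longer mark the original double bond. Acetic acid loss under EI could also hide the molecular ion. Oleate has no such neighbour, so your control could look perfect while the technician misassigns the library.

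The allylic oxygen offers a more direct readout. As a trimethylsilyl ether, it directs cleavage mainly on the side away from the alkene, giving a strong ion containing both groups. By calculation, the 9-oxy-10-ene should give m/z 227 and the 10-oxy-8-ene 271, each with a possibly weak molecular ion at 384 and methyl loss at 369. Their transposed isomers would give 285 and 241 respectively, so rearrangement during synthesis or on silica should also show. Homologues shift by 14 per methylene within the fragment.

I am fairly confident that the standard template is unsafe here, though unsure which product would dominate. I would replace the disulfide step with mild methoxide deacetylation and silylation, keeping your blank, internal standard and instrument settings, and build the template on those ions. Before starting weekly runs, validate it on both C18 isomers, with proton NMR confirming the allylic E alkene, since fragment masses alone cannot establish that.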